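When labelled lipid fails to pass between cells separated by a fine filter, a hasty reader decides that the cells must touch. Yet unfiltered, cell-free donor medium can transfer the label, so the filter may simply be stopping large carriers. Any negative obtained across a partition may describe the partition.

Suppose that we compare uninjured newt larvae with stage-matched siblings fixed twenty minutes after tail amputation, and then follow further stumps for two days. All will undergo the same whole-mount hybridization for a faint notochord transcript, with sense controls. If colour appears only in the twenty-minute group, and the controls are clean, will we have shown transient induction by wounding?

The sole positive group would also be the only one with a way in. Covered targets tend to look absent, and identical handling does not cancel this. Skin and notochord sheath stand where the filter stood, with the probe as the cargo, so a steadily expressed gene could seem to flash on and off. Sense controls cannot expose a probe's failure to enter.

Induction would remain unproven. The artefact is known in Xenopus; to check newts, fix uninjured larvae first and cut them afterwards. Specific staining would then reveal RNA that preceded the wound. For the later stumps, set conditions on healed specimens, beginning with the frog remedy: a 15-minute proteinase K digestion, 10-minute washes in PBS containing 0.2% Tween, and a full day in BM Purple with levamisole.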